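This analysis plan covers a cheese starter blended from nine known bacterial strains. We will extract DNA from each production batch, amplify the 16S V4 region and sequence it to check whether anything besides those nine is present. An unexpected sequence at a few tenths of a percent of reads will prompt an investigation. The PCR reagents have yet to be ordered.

We will select the polymerase by its measured chimera rate, starting with AccuPrime and KAPA HiFi. Chimeras could pass for contaminants, and fidelity is an unsafe guide to them. In simple V4 mocks at 30 cycles, Q5 and Phusion can make half AccuPrime's base errors but roughly eight times its chimeras, and UCHIME can miss up to half. We will amplify a known nine-strain mixture and score reads against all its possible chimeras. Every batch will then use the enzyme giving the fewest with acceptable yield and errors, at the lowest workable cycle number.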